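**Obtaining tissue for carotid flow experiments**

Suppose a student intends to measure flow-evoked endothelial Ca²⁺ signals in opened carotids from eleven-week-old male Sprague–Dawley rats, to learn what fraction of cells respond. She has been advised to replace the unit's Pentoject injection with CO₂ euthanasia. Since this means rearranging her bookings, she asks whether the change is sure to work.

Yes, she can rely on it in this preparation. Carotids from rats killed with CO₂ respond normally to flow, given sound dissection, dye loading and perfusion. Pentoject almost abolishes that response despite washing, yet leaves about nine in ten cells responsive to acetylcholine, so the customary viability test misses the loss. Euthatal, another pentobarbital brand, preserves flow signalling at 200 mg/kg intraperitoneally and is a working alternative where injection is required. She needs no preliminary comparison of methods, and should rebook her rats for approved CO₂ overdose.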